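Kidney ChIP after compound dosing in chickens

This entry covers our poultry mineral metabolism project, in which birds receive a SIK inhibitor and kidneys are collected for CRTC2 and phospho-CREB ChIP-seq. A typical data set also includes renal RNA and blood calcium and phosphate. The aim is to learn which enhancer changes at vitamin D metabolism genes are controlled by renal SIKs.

1. Measure parathyroid hormone (PTH) and its counterweight FGF23 from 30 minutes to 24 hours, including harvest and hours one to three. This matters most, because a drug that raises PTH can mimic a hormone injection despite steady blood minerals. YKL-05-099 can do so in mice, although reports on SIK inhibitors disagree. Check it in birds.

2. Include two structurally unrelated inhibitors, PTH and matched vehicles. One inhibitor should leave PTH unchanged, since a lone drug-versus-vehicle contrast combines direct and hormonal effects.

3. Establish timing for every arm. PTH-driven occupancy can fade within an hour, making a late positive control look negative.

4. Express each factor as treated divided by vehicle normalized density. Review raw counts, because sparse baselines exaggerate changes.

5. Require CRTC2 recruitment by both drugs, so that a negative result is meaningful. Provisionally assign shared effects to SIKs, and effects restricted to high-PTH arms to the hormone.

6. Repeat under PTH blockade, because compounds also differ in potency and selectivity. Only direct effects should survive.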